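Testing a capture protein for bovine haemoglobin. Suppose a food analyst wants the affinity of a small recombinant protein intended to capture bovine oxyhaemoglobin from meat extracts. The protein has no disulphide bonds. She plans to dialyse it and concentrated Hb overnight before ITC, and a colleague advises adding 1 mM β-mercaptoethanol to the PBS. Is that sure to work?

Without reductant, overnight dialysis at 4 °C can make a real interaction undetectable. That is known for human Hb with one version of the receptor HpuA, although the protein at fault has not been identified. The bovine pair should not be presumed safe.

So yes, she should take the advice. It works in practice for human Hb and HpuA, but it has no documented side-by-side test behind it and does not guarantee a signal from a new pair.

She should dialyse both Hb (1.3 mM tetramer) and the capture protein (130–200 μM) in the cold, supplemented PBS, inject the Hb at 25 °C, and subtract its heats of dilution into dialysate.

To reassess a negative obtained in plain PBS, she should divide fresh stocks of both proteins, dialyse one pair with reductant and one without, and titrate identically with matching blanks. Clearly better binding with reductant means keeping it and repeating earlier negatives. Equal or better binding without it means using plain PBS. If both traces are flat, she should turn to pull-down or NMR with undialysed material.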